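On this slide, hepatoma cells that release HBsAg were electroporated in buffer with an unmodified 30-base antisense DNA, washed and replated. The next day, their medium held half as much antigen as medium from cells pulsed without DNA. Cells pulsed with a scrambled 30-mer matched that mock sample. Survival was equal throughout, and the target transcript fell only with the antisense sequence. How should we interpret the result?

Such data arise when antisense DNA pairs with its transcript, RNase H cuts the RNA, and less protein is made. Had this 30-mer been packaged in branched polyethylenimine, we would hesitate, because those complexes can halve secreted HBsAg without targeting or toxicity. But these cells were electroporated in buffer, so no such complex existed. We can make the usual comparison. Divide the antisense signal by the scrambled signal, subtract from one, and report about 50% knockdown, supported by the fall in RNA.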